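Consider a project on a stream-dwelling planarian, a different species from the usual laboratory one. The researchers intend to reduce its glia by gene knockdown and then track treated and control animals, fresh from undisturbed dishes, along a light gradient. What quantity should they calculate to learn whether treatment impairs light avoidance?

Let R be a group's mean distance toward the dark at a fixed time when rested. After stimulation, its score is S = R + C, where C is the change that stimulation brings. Measuring R alone says nothing about C.

Yet in asexual Schmidtea mediterranea depleted of glia by Notch pathway RNAi, most of the defect lies in C. Rested animals are nearly normal, whereas shaking under light delays or prevents their arrival and leaves controls unaffected. The stream species may share this pattern.

Subtracting the control change removes effects common to both groups, giving:

D = (S − R) for treated worms − (S − R) for controls.

To obtain D, run a five-minute assay, shake both groups for 20 minutes at 50 to 100 rpm with an LED 25 to 30 centimeters away, and retest after a brief, uniform interval. Prevent warming, retain worms that never arrive, and retest some unstimulated animals. A reliably negative D means that treated worms deteriorate more.

Begin with a small pilot that confirms glial loss, soften the stimulus if controls struggle, and scale up this design only if it reveals a deficit.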